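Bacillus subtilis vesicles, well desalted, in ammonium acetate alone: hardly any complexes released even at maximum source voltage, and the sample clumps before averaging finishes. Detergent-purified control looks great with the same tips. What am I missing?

You're probably missing glycerol, because plain ammonium acetate does little to keep vesicles dispersed or help proteins leave a bilayer. Micelles come off far more easily, so your control only clears the tips and instrument.

Desalt just once or twice, immediately before use, into 500 mM ammonium acetate with 5% (v/v) glycerol, at around 0.3 mg/mL protein. Glycerol stabilises the vesicles and supercharges mildly, so it can fix both problems. Mild is probably enough because native membranes have far less lipid per protein than the synthetic liposomes that call for stronger agents. The best amount is uncertain, so compare one batch with and without at identical settings. Look for more complexes with the collision cell near 5 V and a spray that outlasts your averaging, checking DLS at the start and after an hour. If release stays weak, try 1 to 2% glycerol carbonate, added just before spraying, and watch for dissociation.

If the particles are large from the outset, suspect oversized vesicles or leftover cell wall and DNA. Treat with lysozyme and nuclease before washing, extrude to 100 to 200 nm, and spin at 5,000 g for five minutes before loading. Tips of 4 to 5 microns will clog less.

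Raising the collision cell voltage is a quick diagnostic. If series appear, release is limiting, so try a hotter capillary too. If only lipid appears, you probably need more protein per vesicle, through overexpression or density gradient enrichment. Failing that, a little detergent below its CMC can loosen the membrane, although the result is no longer detergent-free.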